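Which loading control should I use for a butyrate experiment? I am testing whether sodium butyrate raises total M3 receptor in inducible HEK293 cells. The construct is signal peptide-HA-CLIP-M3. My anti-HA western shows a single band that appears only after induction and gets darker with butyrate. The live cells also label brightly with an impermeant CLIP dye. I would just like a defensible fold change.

A total protein stain is fine, but your primary antibody matters much more. On this kind of fusion, anti-HA can detect a minor, non-N-glycosylated species and miss the dominant mature receptor, even in SDS. A darker band could simply mean that more immature protein is backing up.

Repeat the western using anti-SNAP antiserum that recognizes CLIP. Extract with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors, clear, heat at 60–65 °C in reducing buffer, and separate on a 4–12% Bis-Tris gel. Include parental and uninduced controls, and induce one dish with about 6 µM tunicamycin present from the start.

Expect mature M3 somewhere near 110 kDa. It should be absent from the parental lane and replaced by a faster band under tunicamycin. Subtract background, add the mature and immature bands, and divide by the stain. Your fold change is that value with butyrate divided by that value without it.

Not every HA clone need fail, as the evidence is slim, so compare the antibodies side by side. Bright surface labeling with only an immature HA band would point to missed receptor. Don't count on PNGase F to rescue detection, because direct masking by glycans is unproven.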